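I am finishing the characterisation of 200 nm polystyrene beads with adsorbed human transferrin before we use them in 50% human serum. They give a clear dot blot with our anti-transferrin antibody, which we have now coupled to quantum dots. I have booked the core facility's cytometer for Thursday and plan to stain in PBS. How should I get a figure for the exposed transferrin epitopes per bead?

Please add a serum series to Thursday's run, because PBS alone may exaggerate exposure by a factor of ten to twenty. Labelling in 50% serum tends to reach just 5–20% of the buffer signal. Removing free transferrin does not rescue it, and the drop occurs even when the beads keep their coating.

Beforehand, prepare transferrin-depleted serum and quantify the remainder. Incomplete depletion would tie up your antibody and confuse the interpretation.

At the instrument, start near 10¹¹ beads/mL and increase until side scatter stands clear of the blank. Resist diluting to single beads, which are barely detectable. With an illuminated volume of 2 pL, that concentration gives 200 beads per event, as intended. Set thresholds with probe in bead-free medium, and keep concentration, flow and detector settings identical throughout. Make sure you could still detect a twentyfold fall from PBS.

Prepare one probe dilution series in PBS and another in 50% depleted serum. Mix for an hour at 37 °C, then acquire without a wash. Fit the background-corrected means with F = Fmax·cʰ/(Kʰ + cʰ), taking c as probe concentration, K as the half-saturation point and h as the Hill slope. The two Fmax values are your main comparison.

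Convert these to dots per bead by measuring a washed, stained sample on both the cytometer and a fluorimeter, with standards from your own dot batch. This approximates epitopes if each dot carries about one antibody.

Finally, include two tubes with the order changed. One gets serum, a wash, then probe in PBS, which tests whether transferrin was retained. If it stays dim, check a gel for exchange or further adsorption. The other gets probe in PBS, a wash, then serum, which tests for quenching and detection artefacts. Full signal in both points to hindered binding.

Reversible screening by loose serum proteins is the likely cause, though it is unproven and the expected magnitude is thinly replicated. Rely on your own approximate averages, and test uptake separately.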